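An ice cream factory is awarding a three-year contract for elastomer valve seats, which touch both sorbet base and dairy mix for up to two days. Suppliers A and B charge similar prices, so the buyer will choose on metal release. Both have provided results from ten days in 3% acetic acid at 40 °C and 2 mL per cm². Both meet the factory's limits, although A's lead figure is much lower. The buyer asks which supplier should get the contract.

**1. Most people would pick A for its lower lead figure. Why is that premature?**

Those figures bear on the acidic sorbet only. In 50% ethanol, which stands in for dairy mix, one formulation's lead release may rise more than a hundredfold while another's falls. Nickel may climb sharply too. The ranking could reverse, and A could even fail outright.

**2. What should the buyer obtain, and how should she decide?**

She should have new replicate pieces of both seats exposed to 50% ethanol at the same duration, temperature and ratio, alongside ethanol blanks. For each supplier and element, she calculates the greater of the two simulant results divided by the limit. Any ratio above one is a failure, and values near one need repeating. Only then should she rank the seats that pass. Acid stays in the comparison because it commonly governs zinc and aluminium.

**3. Could knowing the polymer type spare her the extra testing?**

No. Too little is known to rank polymer families or convert between liquids. Even ethanol's match to dairy foods remains uncertain, so a failure that decides the contract should be checked in the factory's own mix.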